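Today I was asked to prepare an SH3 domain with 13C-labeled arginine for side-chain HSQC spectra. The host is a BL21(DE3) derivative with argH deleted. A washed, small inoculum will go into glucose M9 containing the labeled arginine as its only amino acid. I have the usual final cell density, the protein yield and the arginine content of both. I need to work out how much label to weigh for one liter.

Will adding up the demand do? It fails in ordinary E. coli, which can make its own arginine: labeling stays poor up to about 40 mg/L and needs 80–120 mg/L to exceed 85%. Reports on that threshold are mixed, so I would test it in such a host. But this strain lacks argH and cannot synthesize arginine, and my medium offers no unlabeled source. A shortage would limit yield without diluting the label. I will budget for cells plus protein with my usual margin, grow the culture and record the routine HSQC.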